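A hasty reader who sees the iron-regulated gene hutA rise in bacteria lacking efflux pumps will diagnose iron starvation. In rich medium, the rise actually comes from an envelope stress response that controls the same gene. Other iron-regulated genes stay flat.

Likewise, gut organoids from microbially colonized animals can glow more brightly with calcein, suggesting weaker dye export, although the tissue expresses more of the pump. Colonization may also induce the enzymes that make the dye fluorescent. In each case, the signal has an input besides the one being studied.

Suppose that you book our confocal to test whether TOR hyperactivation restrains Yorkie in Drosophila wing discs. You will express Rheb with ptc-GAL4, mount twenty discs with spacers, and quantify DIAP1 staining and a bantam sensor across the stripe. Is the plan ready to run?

It uses downstream products to report on one regulator during a sweeping change in physiology, and such a change can move the products by another route. Rheb corresponds to the pump deletion or colonization, Yorkie to iron status or export, and your two signals to hutA or the dye. Expect less DIAP1 and a brighter sensor, which would suggest Yorkie inhibition.

Adding a second target helps in the bacteria, but your pair offers no such protection. Both oppose apoptosis and may fall through one response, whose mechanism is unknown.

High TOR lowers both with no detectable loss of Yorkie activity. Before booking, cross in fj-lacZ, ex-lacZ and a minimal diap1 enhancer reporter, and confirm that Yorkie knockdown dims them. Resolve conflicts by measuring enhancer occupancy, allowing 150–200 discs per genotype. Bring the same reporters for TOR inhibition, which makes pouch Yorkie more nuclear and less phosphorylated while reducing its binding and output.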